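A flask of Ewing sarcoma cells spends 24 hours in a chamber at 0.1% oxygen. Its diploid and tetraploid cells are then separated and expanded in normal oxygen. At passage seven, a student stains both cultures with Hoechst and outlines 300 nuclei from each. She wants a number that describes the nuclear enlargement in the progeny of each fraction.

Start with geometry. At constant shape, projected area scales as volume^(2/3). If an ordinary diploid nucleus has area A, one with twice the volume has an area of about 1.6A.

Next, consider what the sorter sees. It reads DNA content on one day and cannot detect consequences of hypoxia that have yet to appear. Exposed diploids can develop enlarged nuclei passages later, possibly through delayed cytokinesis failure. Write their median as gA, where g starts at one and may rise.

The obvious ratio between the student's cultures is then 1.6A / gA = 1.6 / g. As g approaches 1.6, this approaches one, and the enlargement cancels out. Recovering it requires a separate measurement of A, from diploids that never experienced hypoxia. The procedure follows.

1. To separate exposure from ploidy, sort both fractions from exposed and unexposed flasks. DNA content cannot distinguish diploid G2/M from tetraploid G1, so include a cell cycle reporter.
2. Because g depends on time, measure all four and the parental line at sorting, every few passages, and at passage seven.
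3. Take A as the unexposed diploid median at each passage, or failing that the unexposed parental median. Compute log2(area / A). No change gives zero, and doubled volume gives about 0.67.
4. Since either exposed fraction may be large, derive common bins from all the values together. Report median / A and the proportion beyond the reference's 95th percentile.
5. Since a ratio can change from either end, verify that A is steady and use early measurements to identify which fraction moved.
6. Since area does not prove ploidy, confirm it with chromosome counts or DNA cytometry. Tetraploid contaminants could also raise g, so check initial purity and repeat the sort.

The algebra does not guarantee that g rises. Evidence for that is confined to one cell line, and it should not be assumed under milder hypoxia or where tetraploid cells arrest.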